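When an antibody carrying a short peptide stains immune cells that lack its target, it is easy to blame clumped antibody. Yet with one such peptide, the cargo itself sticks to mouse dendritic cells, through a partner still unidentified. The antibody has acquired a second way to bind.

A faint band can mislead too. Two bacterial shell proteins, CcmK3 and CcmK4, seem to associate only weakly when both are tagged at their tail ends. One is probably being clipped, and tagging matching ends also lowers the signal for unknown reasons. In both fields, a supposed passenger changes which molecules are found together.

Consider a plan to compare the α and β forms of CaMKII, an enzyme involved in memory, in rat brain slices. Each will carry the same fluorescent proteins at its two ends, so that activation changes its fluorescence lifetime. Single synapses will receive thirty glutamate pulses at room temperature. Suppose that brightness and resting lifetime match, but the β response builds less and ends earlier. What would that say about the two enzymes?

The fluorescent proteins are the passengers here, and the danger is nearer to the shell proteins' lost association than to the antibody's extra one. CaMKII works in rings, whose subunits keep their neighbours active by adding phosphate groups. Incomplete rings should give brief responses that accumulate poorly, however brightly they glow. Native β could be assigned a short memory that belongs to its sensor.

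Indeed, this design preserves α assemblies but appears to disrupt β. The evidence comes from cell extracts, so the effect in neurons is inferred, and real differences remain possible. Before interpreting either height or duration, measure the size of each sensor's complexes. Pass extracts through a sizing column such as Superose 6, following fluorescence, and compare with the same isoform bearing one tag. Late-emerging material is smaller, and a denaturing gel will show whether it has simply been cut. If assembly is poor, alter the linkers or supply untagged subunits, and repeat both sizing and imaging.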